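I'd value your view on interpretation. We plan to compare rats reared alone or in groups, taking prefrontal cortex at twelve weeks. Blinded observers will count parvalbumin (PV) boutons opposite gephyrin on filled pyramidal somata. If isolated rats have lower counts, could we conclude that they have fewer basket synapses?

Your definition makes a common property of the object compulsory. Such definitions lose the atypical members, and anything that shifts members into that class looks like disappearance. In drug discovery, a pocket-scoring cutoff from soluble proteins rejects many proven pockets in receptors, probably because the simulated probes are spread among competing sites.

For you, the cutoff is detectable gephyrin. If isolation depleted it while leaving synapses intact, you would wrongly infer lost connections. You could claim only fewer gephyrin-positive contacts.

In mouse somatosensory cortex, roughly 20–35% of somatic inhibitory synapses can lack detectable gephyrin, and requiring it favours large boutons. Even there the literature is mixed, so for rat prefrontal cortex this is a suspicion to test. In both groups, count PV/VGAT boutons with GABA-A receptor α1 between bouton and soma, then score gephyrin separately. Calibrate a subset, including negatives, by serial electron microscopy. True synapse loss should lower the verified count, whereas a scaffold change alone should leave it steady and lower the gephyrin-positive fraction.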